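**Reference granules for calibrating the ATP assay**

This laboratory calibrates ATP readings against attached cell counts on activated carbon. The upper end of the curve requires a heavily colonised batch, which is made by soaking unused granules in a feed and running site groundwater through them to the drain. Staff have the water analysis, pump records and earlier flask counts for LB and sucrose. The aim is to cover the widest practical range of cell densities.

1. Calculate nitrogen and phosphorus delivered per dry gram as concentration × daily flow × eight days ÷ mass. Flasks lack this replenishment, so their counts can wrongly favour LB.
2. If delivery approaches or exceeds 1.2 mg nitrogen and 0.26 mg phosphorus, load 24 mg sucrose per gram. It resists washout and can outgrow LB severalfold in biofilm yield.
3. If delivery is far lower, increase flow, because sugar supplies neither element.
4. Collect the top standard near day eight, since density subsequently drops. Confirm by counting, as this timing is approximate and may vary between waters.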